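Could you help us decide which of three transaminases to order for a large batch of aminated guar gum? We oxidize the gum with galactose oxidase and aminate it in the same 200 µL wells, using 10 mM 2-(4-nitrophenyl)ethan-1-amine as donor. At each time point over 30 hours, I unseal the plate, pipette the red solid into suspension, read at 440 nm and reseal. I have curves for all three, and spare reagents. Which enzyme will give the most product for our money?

Repeat the plate before ordering. Those opaque suspensions are only semi-quantitative, so they could misrank your enzymes.

Seal quadruplicate reactions with optically clear adhesive PCR film and read a baseline. Shake the plate upside down at 37 °C and 600 rpm, with liquid touching the adhesive. The solid collects there as a transparent, measurable layer. At each time point, turn the plate upright, read through the attached film at 440 nm, averaging nine positions per well, and invert again. Never replace the film, because it holds your accumulated signal.

Treat 0.1–1.0 mM pyruvate standards identically, allowing about 24 hours for completion, and fit a line. Product equals (blank-corrected absorbance − intercept) / slope. Above 1.0 mM, repeat with less volume and recalibrate.

After the last reading, peel and rinse the film, stick it on a clean plate, and read it and the leftover liquid separately. If gelled guar retains much color, lower the oxidase until yield starts falling.

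Compare product per unit cost at your intended batch duration, since a fast enzyme may inactivate early. This measures donor consumption and has little independent validation on polymers, so analyze the winner's product directly before buying.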